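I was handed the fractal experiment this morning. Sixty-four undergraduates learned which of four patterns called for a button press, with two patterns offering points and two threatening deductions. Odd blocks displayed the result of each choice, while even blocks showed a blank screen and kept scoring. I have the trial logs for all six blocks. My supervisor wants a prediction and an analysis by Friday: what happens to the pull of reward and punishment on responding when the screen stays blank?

The usual approach treats blank blocks as a clean test of learning and reads higher accuracy as weaker Pavlovian bias. But accuracy and bias can rise together. If pressing declines mostly for loss cues, nogo-to-avoid improves, go-to-avoid suffers, and both changes enlarge the bias. I should therefore predict an increase, tentatively around 40%.

For each student and block, I'll calculate (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) from the accuracies. Then I'll fit the mixed model accuracy ~ action × valence × block type × centered block number, since blank blocks come later. With nogo, avoid and blank coded +0.5 and their opposites −0.5, a positive action × valence × block type term supports my prediction. It gets a participant random slope if estimable.

Before explaining anything, I need all four conditions plotted. Students might feel less control without outcomes, or they might just hesitate more while go-to-win sits at ceiling. The interaction can't tell me which. Support for the expected increase is limited, so I'll also see whether it survives trial-level logistic regression.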